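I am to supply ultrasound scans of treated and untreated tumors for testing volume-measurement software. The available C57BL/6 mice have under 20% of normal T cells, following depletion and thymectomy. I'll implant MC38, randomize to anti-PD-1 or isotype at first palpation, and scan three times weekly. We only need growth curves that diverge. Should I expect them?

T-cell recovery midway might seem a concern, but these mice have no thymus to rebuild the pool quickly. More striking is that I'm setting an impaired system an easy task, which it may accomplish with whatever capacity remains. That is how early anti-PD-1 can disguise severe lymphopenia: the surviving cells apparently suffice against tiny MC38 tumors, and someone concludes that the loss is harmless.

That error requires an inference about the host, though, and I'm making none. The software needs two sets of curves, however many T cells produced them.

So I expect slower growth with anti-PD-1 and will treat at first palpation as planned. MC38 responses vary between laboratories, and I'll confirm ours against the isotype arm already included.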